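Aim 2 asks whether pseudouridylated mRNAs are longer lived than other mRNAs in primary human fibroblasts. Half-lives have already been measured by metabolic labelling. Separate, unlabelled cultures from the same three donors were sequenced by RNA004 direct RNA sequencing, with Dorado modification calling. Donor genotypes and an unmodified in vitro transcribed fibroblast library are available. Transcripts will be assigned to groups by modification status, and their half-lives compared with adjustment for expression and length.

The conventional assignment would accept a site only when U-to-C miscalls corroborate it, which on RNA004 would put many modified transcripts in the comparison group. This chemistry's basecalling often reads pseudouridine as U, so even a 10% mismatch requirement can reject a fully modified position. The resulting misclassification could hide a real difference in stability. We will therefore impose no mismatch minimum. We will also keep C calls out of the modified count, since they can arise from variants or mismapping.

Groups will be defined as follows.

1. We will remove donor variants and require at least 20 valid reads per site, defined as reference-matching reads classified as modified or canonical.
2. For the reference 9-mer centred on each site, we will measure the false-positive rate in the unmodified library with the same model and thresholds. Sites lacking control data will remain provisional.
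3. Adjusted occupancy will equal modified reads divided by valid reads, minus that rate. Sites reaching 20% will be retained and ranked.
4. Sites with marginal coverage, low-complexity surroundings or another putative modification within five bases will be labelled uncertain. Those with high mismatch and little Dorado signal will be tested separately.
5. High confidence will require independent support, such as fibroblast chemical mapping. Replicate agreement will not count as validation, nor absence from a map as disproof.
6. Expected chance passes will be estimated as the binomial probability of passing at the control rate, multiplied by positions screened. This excludes systematic error.

We will compare transcripts carrying retained sites with adequately covered transcripts carrying none, then repeat the comparison using only high-confidence sites.

Reports from other laboratories are mixed, and accuracy at partial occupancy is not established. Before interpreting half-lives, the analyst must check representative contexts with matched modified and unmodified oligonucleotides. Any model change will trigger recalibration.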